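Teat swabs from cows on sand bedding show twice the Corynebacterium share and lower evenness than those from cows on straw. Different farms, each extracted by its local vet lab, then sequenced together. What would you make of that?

I wouldn't credit the bedding yet, because it is confounded with farm and extraction lab. Corynebacterium is hard to lyse, so harsher extraction alone could double its share, which could itself lower evenness. Beating without enzymes can also favour it over staphylococci and streptococci in raw milk, though this varies between labs and needs checking on swabs. Sequencing together doesn't remove these biases.

1. Ask both labs about kits, bead beating, enzyme pretreatment, swabbing and storage. Harsher beating or no enzymes for the sand samples would favour an artefact.
2. Check blanks and DNA yields, since teat swabs are vulnerable to reagent contamination.
3. Extract spare or fresh swabs from both farms in one lab, randomised, with blanks and a whole-cell mock containing those three genera. Failing that, send both labs the same mock. If only one used enzymes, compare split samples with and without them.

If the difference survives, it could be real, as straw may contribute more environmental bacteria and dilute Corynebacterium. qPCR would test that, but blaming bedding needs several farms of each type.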